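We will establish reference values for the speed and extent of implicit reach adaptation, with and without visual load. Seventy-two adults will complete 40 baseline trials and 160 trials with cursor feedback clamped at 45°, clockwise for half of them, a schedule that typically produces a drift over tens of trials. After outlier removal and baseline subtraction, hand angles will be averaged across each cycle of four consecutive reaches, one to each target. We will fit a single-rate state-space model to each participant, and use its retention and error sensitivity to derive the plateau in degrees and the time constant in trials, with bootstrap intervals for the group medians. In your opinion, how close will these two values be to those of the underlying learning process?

Let's start with the learner. Under a clamp the error is constant, so on each trial we keep a fraction A of the current state and add a fixed increment, B times the error. That gives an exponential approach to a plateau of B times the error divided by (1 − A), with a time constant of −1/ln A. Aligning the clamp directions and subtracting baseline leave that shape intact.

Now we average in fours, and we might worry that this blurs trial-by-trial learning. But block averages of an exponential lie on an exponential with the same plateau and decay rate. Retention per cycle becomes A to the fourth power, and the increment rescales to match. The parameters change with the step size, while the curve they describe survives. We do need to carry the units through: an illustrative retention of 0.97 per trial becomes 0.885 per cycle, giving 8.2 cycles, or 33 trials. The first average also sits about 1.5 trials into learning, so forcing it to zero introduces a small bias. With drift over tens of trials, that is roughly a tenth or less of the time constant.

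Next we ask whether we leave the end of the curve behind. With a time constant near 30 or 40 trials, 160 trials covers about 98% or more of the rise. A few slow or noisy participants will have poorly constrained plateaus, but they should barely move the medians.

We should therefore expect both group values to be close to those of the underlying learning curve, with sampling uncertainty probably exceeding any averaging error. We multiply a time constant fitted in cycles by four, or simulate single trials and average the predictions in fours, which also removes the starting offset. The result is in total trials for this four-target schedule.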